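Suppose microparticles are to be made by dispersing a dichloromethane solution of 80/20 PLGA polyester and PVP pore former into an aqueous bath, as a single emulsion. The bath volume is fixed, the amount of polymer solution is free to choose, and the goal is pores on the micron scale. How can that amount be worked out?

Let r be the polymer solution volume V divided by the bath volume W. As droplets of this blend harden, they develop submicron pores at r = 0.01, micron-scale pores at 0.02–0.025, and small pores or none from 0.03.

Because pore size rises and then falls, neither minimizing V to save polymer nor maximizing it for yield works. The target requires 0.02W ≤ V ≤ 0.025W.

These limits are empirical, so for another formulation or bath size, start at 2% and compare 1%, 2.5% and 3% by electron microscopy. For this blend in 30 mL, inject 0.6–0.75 mL.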